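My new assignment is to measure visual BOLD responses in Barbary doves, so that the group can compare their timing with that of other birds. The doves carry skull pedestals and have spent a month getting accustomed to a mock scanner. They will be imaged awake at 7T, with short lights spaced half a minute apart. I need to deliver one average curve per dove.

What will keep a dove looking? Habituated pigeons close their eyes during passive viewing, and I suspect doves will too. Extra trials would then mostly add more sleep to my average.

I'll ask the veterinarian and ethics committee about withholding water overnight, with access restored straight after the session. Every light will bring a sip, whatever the dove does. One pump will fill a well at the beak tip, and another will drain it a second later. Pigeons get about 0.2 ml, so I'll scale down to delay satiety.

Firm pedestal fixation should let the lower jaw work without appreciably displacing the brain. A piezoelectric sensor beneath it, minus a neighboring reference to remove scanner noise, will show me when drinking lapses.

Reward also excites limbic and other sensory regions, so I'll locate the entopallium with run one and average only that tissue in later runs. Even so, each curve will include the water's contribution. Isolating vision would take light-only and water-only probes.

All this rests on informal observation in another species, so I'll first check eyelids and head displacement myself.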